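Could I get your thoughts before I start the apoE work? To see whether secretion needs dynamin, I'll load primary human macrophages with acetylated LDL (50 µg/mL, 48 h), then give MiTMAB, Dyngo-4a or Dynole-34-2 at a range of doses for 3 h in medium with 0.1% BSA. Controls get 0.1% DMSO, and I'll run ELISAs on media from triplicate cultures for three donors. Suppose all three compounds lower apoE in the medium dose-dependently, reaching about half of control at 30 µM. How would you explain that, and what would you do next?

I start from what the ELISA sees, which is immunoreactive apoE accumulated in the medium over three hours. That could fall because less is exported, less is made, more is retained or degraded, or the assay detects it poorly.

My first worry is toxicity, especially with a surfactant-like compound such as MiTMAB and only 0.1% BSA. If dynamin were irrelevant and the cells were simply damaged, I would expect LDH release, detachment or falling ATP to track the dose. But halving output through cell loss would mean disabling about half the cells almost immediately, and ruptured cells would release their stored apoE, partly opposing the fall. Three different chemical classes all doing that over a short exposure seems unlikely, although milder shared stress could contribute at the top dose.

Could the compounds hide apoE from the antibodies? A detergent-like molecule might change epitope exposure on a lipoprotein, but sample dilution and washing work against this, and I would not expect all three to interfere similarly. Spiking them into control conditioned medium would settle it cheaply.

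I also wonder about supply, since apoE turns over quickly enough for reduced synthesis to matter within three hours. That is less economical than their shared target, as MiTMAB interferes with dynamin's lipid binding while the other two inhibit its GTPase activity by different means. Blocking endocytic recapture alone should raise apoE in the medium.

My reading would therefore be that dynamin activity supports apoE secretion, probably at a Golgi or post-Golgi step, although the remaining half could reflect either incomplete inhibition or another route. Next I would knock down dynamin-2 with independent siRNAs and run an apoE pulse-chase, adding inhibitor after the pulse and measuring both cells and medium to separate export from degradation. Alongside, I would check LDH, ATP and transferrin uptake, and measure another secreted protein, such as lysozyme, to see how general the effect is.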